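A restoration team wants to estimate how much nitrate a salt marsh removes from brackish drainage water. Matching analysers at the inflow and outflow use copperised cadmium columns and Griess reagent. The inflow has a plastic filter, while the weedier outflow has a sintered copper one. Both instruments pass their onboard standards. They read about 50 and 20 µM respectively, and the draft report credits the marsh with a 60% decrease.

Question 1. How do these readings come about, and what besides the marsh could separate them?

Answer. Each instrument reduces nitrate to nitrite, converts that to a diazonium intermediate, and couples it to form a dye. Anything that removes the intermediate looks like nitrate removal. The outflow filter releases copper, which thiols and chloride in marsh water can apparently hold as Cu(I), a likely catalyst for destroying the intermediate. This mechanism is inferred, but the loss can range from a fifth to most of the signal, enough to explain the whole difference.

Question 2. Why do the standards and the copperised columns offer no reassurance?

Answer. Onboard standards never touch the filter. Even clean standards drawn through it, or spiked with Cu(II), can pass, because cadmium systems tolerate Cu(II) and those solutions lack thiols. The column's coating should remain metallic because cadmium corrodes first, whereas the filter has no such protection.

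Question 3. What should the team do before reporting a decrease?

Answer. They should collect fresh outflow water across its salinity range and measure replicate portions through the copper filter and an all-plastic intake, using the deployed standing time. For each water, they should calculate percentage bias as 100 × (copper/plastic − 1) and compare it with replicate scatter. They should repeat this with nitrate in artificial seawater containing 8 mg/L glutathione, a thiol that can bring out the interference.

For further monitoring, both stations need 0.45 µm polyethersulfone filters with plastic holders and guards, changed at an interval confirmed on site. Simultaneous bottle samples taken away from each intake will help expose any remaining low bias that follows salinity. The team should base its estimate on the new record, since a bias that shifts with salinity cannot be removed from the old one with a single multiplier.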